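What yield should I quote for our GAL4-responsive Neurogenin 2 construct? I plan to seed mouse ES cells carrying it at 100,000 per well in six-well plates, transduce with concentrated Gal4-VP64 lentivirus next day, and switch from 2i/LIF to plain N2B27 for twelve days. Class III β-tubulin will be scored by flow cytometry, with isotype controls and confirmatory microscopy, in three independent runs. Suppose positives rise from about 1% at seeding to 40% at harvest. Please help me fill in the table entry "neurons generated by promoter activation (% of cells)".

Let's imagine we quote 39% and it proves wrong, although the isotypes were clean and microscopy showed real neurons. Those checks tell us what the cells are, but cannot tell us why they differentiated. Working backwards, we changed two things after seeding: we added Gal4-VP64, and we replaced 2i/LIF with plain N2B27.

That medium change is itself a standard way to make neurons from mouse ES cells. Neural progenitors appear within roughly five days, and many become class III β-tubulin-positive neurons by day twelve. The background can reach tens of percent, depending on the line and density, so it could explain much or even all of our 40%. The starting 1% describes cells held undifferentiated and tells us nothing about that background. Concentrated virus might also alter survival or differentiation, probably by less, and we can cover both effects with one control.

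For now, we should enter "not determined", with a note that 40% of cells were class III β-tubulin-positive after transduction and twelve days in N2B27. To fill the entry, we run the same line alongside with a matched virus lacking the activator, then subtract its day-twelve percentage. That gives us the net gain from promoter activation, which is likely to be well below 39 percentage points.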